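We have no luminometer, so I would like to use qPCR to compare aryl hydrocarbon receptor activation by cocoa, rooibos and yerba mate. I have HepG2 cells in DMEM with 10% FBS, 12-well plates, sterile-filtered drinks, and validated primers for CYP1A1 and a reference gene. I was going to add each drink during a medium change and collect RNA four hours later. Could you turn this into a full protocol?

Replace that medium change with an exposure in phosphate-buffered saline (PBS) or pure adult human serum. Fresh DMEM activates the receptor even when protected from light, enough to raise a reporter a few hundredfold, and FBS counteracts it by an unpredictable amount. CYP1A1 answers to the same receptor, so your calibrator could already be induced, making the drinks look weak and inconsistent.

1. Seed the cells in their usual medium one day ahead.
2. Pilot a dilution series starting at 10% drink by volume. Choose doses that preserve viability and do not saturate the response.
3. Make up treatments in warm calcium- and magnesium-free PBS, bringing all wells to the same solvent content, such as 10% water and 0.1% DMSO.
4. Assign at least three wells each to vehicle, every drink and a known agonist. Duplicate the set with the antagonist CH-223191 at 10 µM.
5. Remove the medium, rinse gently with PBS, and add 1 mL per well.
6. Hold at 37°C for four hours. Inspect attachment, which weakens without calcium, then aspirate carefully and extract RNA.
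7. Reverse-transcribe and run qPCR, checking that the reference gene is stable. Calculate ΔCt as CYP1A1 Ct minus reference Ct. Subtract the mean vehicle ΔCt from the same fluid to get ΔΔCt, and report 2^(−ΔΔCt). Antagonist suppression supports receptor dependence, although partial suppression does not rule it out.
8. Repeat in pure adult human serum. The drinks may change places, so give each fluid its own ranking. Use serum for any later protein measurements or long exposures.
9. On several days, compare vehicle in PBS, human serum and your medium, with and without antagonist. You want low, steady expression that the antagonist hardly changes.

That last check matters because the evidence is sparse, and the mRNA background need not match a reporter's in size. Treat close rankings cautiously, and do not infer effects in people.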